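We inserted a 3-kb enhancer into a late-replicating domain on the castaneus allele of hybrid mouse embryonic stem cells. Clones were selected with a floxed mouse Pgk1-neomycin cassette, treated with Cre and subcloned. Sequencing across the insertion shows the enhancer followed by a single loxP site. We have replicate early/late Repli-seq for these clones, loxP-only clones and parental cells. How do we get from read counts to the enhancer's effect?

The earlier a segment replicates, the more of its newly labeled DNA falls in the early S fraction. Normalized counts therefore give a timing score, T = log2(early/late), for each allele in each 50-kb bin.

Both homologs pass through the same sort, so D = T(castaneus) − T(homolog) removes shared sample effects. Homologs can also differ naturally, which makes the advance A = D(edited) − D(parental).

A reflects everything the edit left in the chromosome. That becomes a problem when a marker is still being transcribed, since mouse PGK can advance a late domain by itself. A retained marker would call for human PGK driving a short, terminated transcript.

Here, sequencing shows that Cre removed the cassette. Its promoter was gone before labeling, so there is no reason to rebuild the lines, and the usual analysis applies.

Calculate A for each replicate, test individual bins and average across the domain. If the enhancer clones exceed the loxP-only clones by more than replicate variation, conclude that the enhancer advances replication at this site.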